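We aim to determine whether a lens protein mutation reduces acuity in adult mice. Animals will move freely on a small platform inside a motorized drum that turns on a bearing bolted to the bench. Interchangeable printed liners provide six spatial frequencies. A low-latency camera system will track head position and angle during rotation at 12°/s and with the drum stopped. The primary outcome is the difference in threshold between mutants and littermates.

Standard scoring is appropriate. When a virtual cylinder rapidly follows the head, its shifts can startle a mouse into triggering further shifts, and recentering must be slowed. This drum's axis is fixed, so tracking never moves the pattern and there is no recentering to slow.

We will calculate the proportion of frames with head velocity within 9°/s of drum velocity, then subtract the score from stopped-drum trials evaluated against the same trace. We will fit a logistic to each curve's falling limb and compare half-maximum spatial frequencies between genotypes.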